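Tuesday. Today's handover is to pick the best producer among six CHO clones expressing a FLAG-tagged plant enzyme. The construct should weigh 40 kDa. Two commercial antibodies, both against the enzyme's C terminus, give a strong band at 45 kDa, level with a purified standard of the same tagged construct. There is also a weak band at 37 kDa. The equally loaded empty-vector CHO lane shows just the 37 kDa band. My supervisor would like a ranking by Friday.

Do I have any reason to doubt the 45 kDa band? I would if I were locating a native protein using only these antibodies and a tagged marker. Two antibodies to one end can share a cross-reaction, and a tag can lift the marker above the native protein, so that a dim lower band gets overlooked.

But the empty-vector lane has nothing at 45 kDa. Those are the same host cells without the enzyme, and a cross-reacting host protein would show there, just as the 37 kDa band does. What I'm measuring is also the very construct in the standard, so any slowing from FLAG applies to both. The straightforward reading holds, and an untagged construct or another antibody would add nothing to this decision.

I'll run equal loads from all six clones on one gel, with a dilution series of the standard to keep me in the linear range. Then I'll subtract background from each 45 kDa signal, normalize to total protein and rank the clones. After confirming the order with fresh cultures, I'll send the ranking and expand the top two.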